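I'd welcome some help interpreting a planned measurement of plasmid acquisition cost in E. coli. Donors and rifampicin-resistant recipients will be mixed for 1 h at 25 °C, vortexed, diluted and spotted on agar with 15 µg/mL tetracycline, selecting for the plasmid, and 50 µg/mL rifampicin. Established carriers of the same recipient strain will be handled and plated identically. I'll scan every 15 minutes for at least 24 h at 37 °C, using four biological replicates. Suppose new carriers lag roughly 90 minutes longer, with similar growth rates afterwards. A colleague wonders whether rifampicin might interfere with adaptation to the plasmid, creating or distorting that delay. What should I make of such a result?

Let's start with what differs between our two populations. Both have the same rifampicin-resistant background, carry the plasmid and meet the same plate. Only the time since plasmid arrival differs.

For rifampicin to create the delay, it would have to hinder new carriers specifically, by roughly three doublings' worth of time. The usual resistance comes from an altered RNA polymerase that binds the drug poorly, typically tolerating well above 50 µg/mL. That polymerase is present before mating and also transcribes the incoming plasmid, so there is no vulnerable interval while rifampicin resistance develops. Any general slowing should affect established carriers too. The mutation might influence the size of the cost in this host, but the drug is unlikely to generate it.

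Tetracycline deserves a thought because that resistance does arrive with the plasmid. Late recipients may still be making the protective protein when plated. However, incoming genes are often expressed in a burst before their repressors accumulate, and established carriers grown without tetracycline may also need to induce resistance. Some contribution is plausible, and it belongs to the cost of establishing the plasmid under this selection. We would only need to separate it, by selecting for another plasmid marker, if we wanted to claim a purely metabolic burden.

So we should read the extra 90 minutes, followed by normal growth, as a transient acquisition cost under these conditions, distinct from the ongoing cost of carriage. Rifampicin gives us no good reason to discount it or change the design.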